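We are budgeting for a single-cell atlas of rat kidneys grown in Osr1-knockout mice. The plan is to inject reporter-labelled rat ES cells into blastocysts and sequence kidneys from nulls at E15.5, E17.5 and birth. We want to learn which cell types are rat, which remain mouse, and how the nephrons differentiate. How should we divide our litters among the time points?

All three dates risk leaving you with no rescued kidneys. A null needs a tail contribution above about 30–40% to form them, and chimeras carrying a lot of rat tissue, whatever actually kills them, are not found alive after E14.5.

E13.5 is a stage that works. Score viability and kidney number in every embryo, genotype the host, and measure tail chimerism by flow cytometry. Plot kidney number against chimerism by genotype before committing to libraries. If no null clears the threshold, make more chimeras before judging the cells. Keep non-null kidneys for comparison.

Dissociate some rescues fresh. Grow the others for five to seven days on 0.4 μm polycarbonate filters in DMEM with 10% fetal bovine serum, staining a few for WT1, PAX2 and LTL before sequencing the rest. Describe these samples as early differentiation in culture, since the markers do not demonstrate renal function.

Check origin by species-specific RT-qPCR, expecting Six2 and Ret to be almost entirely rat while mouse Foxd1 persists. Retain reporter-negative cells and map to both genomes so that you capture the host stroma.

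Put your litters into E13.5 collections, split between fresh and cultured kidneys.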